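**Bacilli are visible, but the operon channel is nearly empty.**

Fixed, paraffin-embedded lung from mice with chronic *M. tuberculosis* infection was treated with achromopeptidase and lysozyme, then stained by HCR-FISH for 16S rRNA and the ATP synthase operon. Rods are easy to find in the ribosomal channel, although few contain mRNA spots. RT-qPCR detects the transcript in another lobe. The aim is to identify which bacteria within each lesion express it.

**Likely cause:** The pretreatment leaves most of the capsule and mycolic acid coat in place. Limited probe entry can label rRNA because there is so much of it, while single-operon mRNA goes unseen. Extra lysozyme is unlikely to help, since these layers shield its substrate.

**Remedy:** Strip the envelope starting at its surface, and leave heating until after lysozyme. Obtain recombinant *M. smegmatis* trehalose dimycolate hydrolase and phage lysin B, the esterase that frees mycolic acids from arabinogalactan.

Rehydrate new 5 µm sections. Incubate in a humid box, using 100 µL per treatment with 200 U SUPERase·In. Follow this order, at 37°C except where shown.

| Treatment | Buffer | Minutes |
|---|---|---|
| Amylase, 1 µg/mL, with pullulanase, 1:1000 | 20 mM sodium acetate, pH 5 | 60 |
| SDS, 1%, room temperature | PBS | 15 |
| Proteinase K, 10 µg/mL | 10 mM Tris, pH 7 | 10 |
| Achromopeptidase, 30 U | 10 mM Tris, pH 8.5 | 40 |
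| HCl, 0.2 M | None | 2.5 |
| Hydrolase, 1 mg/mL, with lysin B, 1.5 mg/mL | 50 mM Tris, pH 8, 100 mM NaCl, 25 mM MgCl₂ | 120 |
| Lysozyme, 10 mg/mL | Tris-EDTA, pH 7 | 60 |

Next, transfer slides to 95°C Tris-EDTA for 15 minutes. Bring them down to 45°C across 20 minutes with additions of water at 5-minute intervals. Rest them for 10 minutes in room-temperature water and rinse twice, 2 minutes each, in PBS containing 0.1% Tween-20. Do not postfix. Prehybridize for 10 minutes with 0.1 mg/mL salmon sperm DNA in hybridization buffer.

**Verification:** Reports from other laboratories are inconsistent, and neither the mRNA improvement nor the ideal order is established. Test access by photographing a retrieval-only 16S stain in non-hardening mountant, floating off the coverslip, permeabilizing and staining again. The same fields at unchanged settings should show additional, brighter bacilli. Include a mock-treated, restained slide. Then confirm sensitivity with a message known to be present, since better rRNA labeling cannot prove it.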